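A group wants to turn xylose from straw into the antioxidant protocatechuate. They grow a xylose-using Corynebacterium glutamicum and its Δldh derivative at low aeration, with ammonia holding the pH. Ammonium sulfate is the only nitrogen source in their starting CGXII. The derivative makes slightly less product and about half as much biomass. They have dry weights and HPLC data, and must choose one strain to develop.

**Does the low biomass show that the mutant cannot regenerate enough NAD+?**

No. This medium lacks urea, which can bring Δldh growth back to about the parent's level. A strain making less acid receives less ammonia, and urea also supplies CO2 that may support succinate formation. Neither mechanism is proven, so ample ammonium does not exclude a benefit.

**Which number should decide the shortlist?**

Divide titre by dry biomass at a common time. Here the mutant makes nearly twice as much per gram, so it stays. Its respectable absolute titre shows that the ratio is not just a result of having few cells.

**What should the group run next?**

They should grow both strains in replicate with and without 5 g/L filter-sterilised urea, keeping ammonium sulfate, agitation, aeration and volume fixed, with acid ready for an early pH rise. Evidence is limited to another product made from glucose, so they must check the rescue and try several oxygen levels. If growth recovers, they should compare both strains in fed-batch with urea on titre, yield and volumetric productivity.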